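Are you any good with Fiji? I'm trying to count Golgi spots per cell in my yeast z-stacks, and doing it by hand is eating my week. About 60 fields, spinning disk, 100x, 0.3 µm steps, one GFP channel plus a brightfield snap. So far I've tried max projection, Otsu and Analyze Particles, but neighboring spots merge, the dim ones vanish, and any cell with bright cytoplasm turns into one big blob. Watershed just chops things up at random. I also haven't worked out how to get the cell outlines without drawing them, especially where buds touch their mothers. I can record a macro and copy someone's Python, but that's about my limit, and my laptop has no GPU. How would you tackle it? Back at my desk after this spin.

I'd outline the cells with Cellpose and count spots as 3D intensity peaks in Fiji. Peak detection copes with close neighbors and bright cytoplasm much better than thresholding, and neither step needs a GPU.

1. Run Cellpose 3's cyto3 model on the brightfield, setting the diameter to about 5 µm in pixels, and save the label images. Try YeaZ if buds separate poorly. Pair buds with mothers by hand, or consistently count mothers only.
2. Check your voxel size in Image Properties, and that the slices are Z rather than time.
3. Open the labels, remove border cells with MorphoLibJ, repeat the image across all slices, and merge it with the GFP as a second channel, both 16-bit.
4. Run TrackMate's LoG detector on the GFP, starting at 0.4 to 0.5 µm diameter. Choose one quality threshold that finds almost nothing in untagged cells or spot-free cytoplasm.
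5. Export the spots. Each one's median intensity in the label channel is its cell number, so a pivot table gives your counts. Drop label 0 and add back cells without spots.

Check against 20 hand-counted cells, including dim and bright ones, then batch with fixed settings. TrackMate doesn't record well, so adapt the example Jython script on its website.

If that's too fiddly, Difference of Gaussians and Find Maxima on projections is recordable, though it undercounts vertically overlapping spots.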